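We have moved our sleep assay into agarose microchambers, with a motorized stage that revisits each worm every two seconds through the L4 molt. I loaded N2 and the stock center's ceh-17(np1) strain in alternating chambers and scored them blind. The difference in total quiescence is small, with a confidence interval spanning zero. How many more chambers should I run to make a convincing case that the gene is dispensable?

Put the effort into crosses first. Blinding and alternating chambers cannot separate np1 from the rest of its genome. That stock contains fln-2(ot611), and this or some other background change masks a loss of quiescence.

1. Use allele-specific PCR to check fln-2 in both strains and your crossing males.
2. Outcross to verified wild type and select descendants homozygous for np1 and free of ot611.
3. Load each array with those descendants, the original stock and N2. Confinement can induce sleep, so check your scoring on awake larvae and paralyzed worms in these chambers.
4. Compare quiescent fractions and bout lengths. Expect briefer sleep and longer movement after outcrossing, with lethargus length unchanged.
5. Fit the model sleep duration ~ preceding motion duration × genotype + (1 | worm). The interaction tests whether the usual lengthening of sleep after extended movement is weakened, as it is in both mutant backgrounds.

Until then, claim similar totals for the tested strain only. If a deficit emerges, use rescue to strengthen its link to ceh-17.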